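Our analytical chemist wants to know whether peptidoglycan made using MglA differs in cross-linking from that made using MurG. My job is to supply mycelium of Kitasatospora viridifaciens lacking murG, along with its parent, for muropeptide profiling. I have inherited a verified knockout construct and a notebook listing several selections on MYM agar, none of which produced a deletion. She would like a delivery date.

Her comparison depends on a true deletion, and repeating those selections may never supply one. This mutant can fail to establish on MYM despite having MglA, although it grows normally there afterwards. I need separate media for making it and studying it.

I will select at 30°C on LPMA, the L-phase medium containing 20% sucrose, adding apramycin at 50 µg/mL after about 20 hours. Colonies may take one to two weeks. Restreaking and screening for backbone loss must also happen on LPMA, because murG only disappears at the second crossover.

Next I will use sensitive PCR to exclude intact copies. A few remaining chromosomes with murG would spoil her interpretation.

Then I will transfer promptly to MYM, check for hyphae, and grow mutants and parent identically for harvest. Prolonged sucrose exposure could select wall-free variants and confound the chemistry.

The supporting evidence is qualitative, and suppressors have not been excluded, so I will keep a parallel MYM selection and supply independent mutants. She can have a date once the genotypes are confirmed.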